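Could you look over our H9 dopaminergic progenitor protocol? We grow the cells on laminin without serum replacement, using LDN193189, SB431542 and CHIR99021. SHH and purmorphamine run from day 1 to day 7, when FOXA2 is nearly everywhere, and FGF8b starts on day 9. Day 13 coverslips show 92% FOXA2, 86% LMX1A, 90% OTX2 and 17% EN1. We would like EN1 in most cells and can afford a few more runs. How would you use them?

Spend them on how long purmorphamine stays in. Widespread FOXA2 on day 7 does not show that the cells are done with Hedgehog stimulation. Like LMX1A and OTX2, it appears ahead of complete midbrain identity. Continued purmorphamine can bring EN1 to something like half the cells by day 13 with little change in those markers, whereas FGF8 adjustments alone may achieve little.

1. Start in Neurobasal with B27, 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR. Use a CHIR dose that slightly lowers OTX2 transcripts without inducing GBX2. Take SB431542 out on day 5.
2. Introduce 2 µM purmorphamine and 100 ng/mL SHH on day 1. Moving them to day 0 risks lower LMX1A or less consistent batches.
3. On day 7, withdraw purmorphamine from half the wells and continue it to harvest in the rest. Keep SHH in both groups so that only one thing differs.
4. Give every well 100 ng/mL FGF8b from day 9 and 7 µM CHIR from day 11 onward. Fix both groups on day 16, since EN1 keeps spreading after day 13.
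5. Repeat for at least three independent differentiations. Count EN1/LMX1A double-stained cells as a share of all nuclei, because transcript levels cannot give you that fraction. Take the schedule that reliably leads without losing FOXA2 or OTX2.
6. Verify that the EN1 cells co-express OTX2 and that GBX2 and KROX20 are low, as EN1 also labels anterior hindbrain.
7. With duration fixed, refine harvest day and the CHIR boost separately. Then mature the cells and look for retained EN1 and FOXA2 in TH-positive neurons.

The full schedule can make a large majority of cells double-positive. Still, keep the withdrawal group, because the duration effect has had little independent confirmation and its mechanism is unknown.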